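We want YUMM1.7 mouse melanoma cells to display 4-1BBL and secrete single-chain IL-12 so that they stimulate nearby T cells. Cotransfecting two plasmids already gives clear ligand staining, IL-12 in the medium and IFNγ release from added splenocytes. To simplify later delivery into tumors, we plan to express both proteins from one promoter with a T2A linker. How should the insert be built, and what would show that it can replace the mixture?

Begin with what produces each signal. An ELISA signal requires IL-12 to be translated and secreted. A flow signal requires 4-1BBL to be translated, inserted with its N-terminus in the cytosol, and carried to the surface. Sharing a transcript does not ensure that both routes succeed, so neither measurement can stand in for the other.

Next, consider T2A. It leaves about twenty residues on the first product and a proline on the second. Because 4-1BBL binds its receptor through its C-terminal domain, this alone would argue for putting it second.

In that position, however, the ligand emerges from a ribosome that has just been feeding IL-12 into the endoplasmic reticulum. This might disturb insertion, although the explanation is unproven. Whatever the cause, expect almost no surface ligand from that arrangement, despite ample IL-12. When the ligand is translated first, expect display comparable to cotransfection. Losing the ligand outweighs carrying a tail, which determines the procedure.

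1. Follow the Kozak sequence with full-length 4-1BBL, with its signal anchor intact, no added signal peptide and no stop codon.
2. Continue through T2A into single-chain IL-12. Keep the p40 signal peptide, leave out that of p35, and end with the stop codon.
3. Transfect alongside the two-plasmid mixture at the same total DNA mass. Include the reverse order, since the effect is not established across cell lines.
4. After about 48 hours, run flow cytometry on intact cells and ELISA on the supernatant. Require both products.
5. Repeat the splenocyte assay, and blot for uncleaved protein if IFNγ is low.

Finally, staining reports presence rather than potency. Co-culture activity may be severalfold below that of the mixture, possibly because of the tail. That need not mean poorer tumor control, so it is insufficient reason by itself to drop a well-expressed construct.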